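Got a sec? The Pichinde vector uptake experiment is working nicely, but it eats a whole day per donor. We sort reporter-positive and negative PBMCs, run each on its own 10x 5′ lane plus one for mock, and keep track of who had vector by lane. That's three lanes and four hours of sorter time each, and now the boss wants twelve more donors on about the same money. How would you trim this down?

You can probably skip the sort. The standard 5′ oligo-dT primer captures Pichinde vector RNA even though it lacks poly(A), so the reads can tell you who had vector.

First realign your existing lanes with NP, GP, L, Z and the reporter added as genes. Some positives may be missed, especially with a non-replicating vector, so check that these reads distinguish your positive lane from the negative, with mock and empty droplets for background.

If they do, hashtag exposed and mock cells with TotalSeq-C antibodies and pool two donors per lane. That takes you from 36 lanes to six, with about 5,000 cells per sample if you recover 20,000 per lane. Aim for at least 30,000 reads per cell. Positives will be mostly monocytes and dendritic cells, so enrich for HLA-DR if rare subsets matter.

If separation is poor or positives are very rare, keep the sort and hash all three fractions into the same six lanes. Stain before sorting, stagger donors on one day and stop at about 20,000 cells per fraction. Record the true positive percentage, since pooling erases it.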